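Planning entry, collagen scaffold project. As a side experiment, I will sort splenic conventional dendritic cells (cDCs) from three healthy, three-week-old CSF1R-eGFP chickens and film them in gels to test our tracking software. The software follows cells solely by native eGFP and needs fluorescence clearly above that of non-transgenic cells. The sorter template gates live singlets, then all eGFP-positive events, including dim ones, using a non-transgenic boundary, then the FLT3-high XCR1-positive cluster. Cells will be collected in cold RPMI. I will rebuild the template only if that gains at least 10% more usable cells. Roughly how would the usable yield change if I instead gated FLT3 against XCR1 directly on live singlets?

Picture one dendritic cell passing from the spleen suspension through the sorter. Losses during dissociation, staining and washing happen before any gate, so they are the same under both plans, as is the live singlet step. The routes separate only at the eGFP gate, where the present template discards a cell if its fluorescence falls within the non-transgenic range.

Now suppose direct gating rescues that cell. It is FLT3-high and XCR1-positive, so it reaches the tube and raises the sorted count. Once in the gel, however, it is invisible to software that needs fluorescence clearly above non-transgenic cells. Your gate already accepts dim cells, making it more permissive than the tracking requirement. We therefore do not need to know what fraction of cDCs express the reporter, because even a large negative population would add nothing you could follow.

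Could a rejected cell become usable later? Measurement noise will put a few borderline cells on the wrong side of the boundary, but a sorter detects weak eGFP well, and these would be poor targets against the background of a gel. Cold RPMI does little to encourage new protein production. Expression might rise after warming, but nothing stated suggests that enough negative cells would brighten during filming to approach your threshold.

Removing the gate also leaves the physical sort much the same. The same cells pass through the nozzle at the same rate, so usable ones face similar droplet conflicts, stress and waiting time. The FLT3 against XCR1 plot would simply contain more unrelated cells, which would not make the cluster easier to draw.

Keep the existing template. I expect direct gating to change usable yield by about zero, at most a few percent, and I am confident it will fall short of your 10% requirement. Any extra cells collected would almost all be too dim to track.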